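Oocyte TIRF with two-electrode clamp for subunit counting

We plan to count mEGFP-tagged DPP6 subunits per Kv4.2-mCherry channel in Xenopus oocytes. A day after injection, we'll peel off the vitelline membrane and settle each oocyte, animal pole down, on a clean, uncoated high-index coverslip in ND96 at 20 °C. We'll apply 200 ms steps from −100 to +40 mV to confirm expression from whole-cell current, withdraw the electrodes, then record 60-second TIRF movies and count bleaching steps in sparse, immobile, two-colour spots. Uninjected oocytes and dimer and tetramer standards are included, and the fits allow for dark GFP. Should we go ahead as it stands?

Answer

The first thing I'd ask is whether one oocyte can give both a measurable current and countable spots. The clamp sums over millions of square micrometres, so even one channel per several square micrometres should give hundreds of nanoamps or more. Stepping from −100 to +40 mV makes Kv4.2 available and reveals its distinctive transient within 200 ms. DPP6 changes trafficking and conductance, so amplitude won't translate neatly into channel number, but you only need evidence of expression, and you judge spot density directly.

Next is whether clamping spoils the imaging. Peeled oocytes are fragile, but they adhere to clean glass, and the electrodes enter well away from the contact patch. Brief depolarisations in ND96 are unlikely to drive the sustained calcium rise needed for cortical contraction, and the electrodes are out before recording starts. A torn or drifting cell would be obvious and would cost you an oocyte without quietly changing the count. Animal pole down is also sensible, as the pigment lies behind the membrane and helps screen yolk fluorescence.

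Do bleaching steps track subunits over the range you need? They become hard to separate at high copy number, but you expect up to about four DPP6 per channel. Your dimer and tetramer standards cover that range and will expose missed steps or incomplete bleaching at 60 seconds, while the fits already handle dark GFP.

Finally, consider which spots get selected. DPP6 can reach the surface without Kv4.2, so counting every green spot could inflate the dimer class. Requiring immobility and mCherry largely removes those, and sparse fields keep chance overlap low. Some mCherry will be dark, but each channel has four copies, and missing a channel that way should be independent of how much DPP6 it carries.

Yes, go ahead as it stands. I'm fairly confident this design will give you an interpretable count, and I wouldn't add anything.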